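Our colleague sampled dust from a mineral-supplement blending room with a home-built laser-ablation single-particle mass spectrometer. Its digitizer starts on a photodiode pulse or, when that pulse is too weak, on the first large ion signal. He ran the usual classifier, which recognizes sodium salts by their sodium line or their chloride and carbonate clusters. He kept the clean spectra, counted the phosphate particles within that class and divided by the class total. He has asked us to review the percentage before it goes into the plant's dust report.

Most people would begin as he did, by discarding noisy spectra and confirming that the rest cover the phosphate peaks. Neither precaution recovers particles that never entered the class. If an arriving sodium ion starts the digitizer, the sodium line may go unrecorded. Chlorides and carbonates would still qualify through their clusters, whereas phosphates would have nothing left that this classifier accepts. We recommend the following revision.

First, establish whether ion-started records on this instrument really lose the sodium line. A digitizer that saves the signal preceding its trigger may keep it. If the classifier recognizes the salts equally well in both modes, his percentage can stand.

Second, label every record as photodiode-started or ion-started, using its header or its earliest peaks, and count each salt type under each label.

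Third, find the photodiode-started fraction f of the sodium-salt class. Luck alone would put all k phosphate particles in that group with probability f^k. Use the binomial tail if a few fall outside it.

Fourth, if the link is strong, remove the ion-started records from both the phosphate count and the class total. This is the change that moves the answer. Using the remaining counts, report p = k/N with standard error √[p(1−p)/N], or exact binomial limits if phosphates are scarce. Should half the class be ion-started and contain no recognized phosphates, the percentage will double. Any carbonate-to-phosphate ratio also needs fresh counts from the retained records.

Fifth, keep his original figure as a cautious low value, and check whether the report's advice differs between the two.

The support for this mechanism is slim, indirect and drawn from another instrument, so he should test it here. He can cut complete records just past sodium to see which salts keep their class, and look for phosphate peaks among ion-started records classified elsewhere. He should also state the assumption that all the salts trip the photodiode equally often. If phosphates do so more often, the revised figure will be too high.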